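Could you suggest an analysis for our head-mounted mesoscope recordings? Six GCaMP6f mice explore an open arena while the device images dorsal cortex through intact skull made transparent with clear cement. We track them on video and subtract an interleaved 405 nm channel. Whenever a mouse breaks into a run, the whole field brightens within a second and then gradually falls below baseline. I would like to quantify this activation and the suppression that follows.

First put the same mesoscope on mice expressing only GFP, with matching skull preparation, expression pattern, and arena behavior. They may show your entire waveform. Changes in light absorption by blood can cause both quick brightening and later dimming through transparent skull, wherever the camera is mounted. Violet light is absorbed differently and reaches different depths, so your subtraction may leave both behind.

Run both groups through one pipeline, using ΔF/F = (F − F0)/F0 with a resting baseline F0. Compare regions at similar running speeds. If corrected GFP traces stay flat during both phases, keep your correction. Otherwise, estimate GCaMP minus GFP, resampling animals and then runs. That estimate is approximate, so call a phase neural only if it clearly exceeds the control.

If your mount permits, replace the skull with glass. This should remove most of the spurious brightening but leave the dimming. The supporting evidence is thin, so check it in your GFP animals. For now, describe a fluorescence change of undetermined neural content.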